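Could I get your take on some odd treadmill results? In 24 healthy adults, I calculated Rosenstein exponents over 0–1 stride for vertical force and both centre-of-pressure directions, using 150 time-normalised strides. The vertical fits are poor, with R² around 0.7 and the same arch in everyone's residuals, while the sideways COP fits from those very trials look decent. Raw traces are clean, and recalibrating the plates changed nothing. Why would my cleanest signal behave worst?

Most likely your window runs past the bend in the vertical divergence curve, giving that shared arch. Vertical force tends to level off after about 0.5 to 0.75 stride, while sideways COP rises for about 1.5 to 2 strides, so its fits look straighter. Fore-aft COP takes longer still.

1. Timings may differ on your setup, so plot each curve to its plateau. Refit between 10% and 90% of the rise from starting value to maximum, unless a long, slow climb dominates. Check that the fits span the rapid rise and that conclusions survive small threshold changes.
2. If ripples repeat each step, loading phases are contributing. Use summed force if you analysed single belts, because swing-phase zeros distort neighbour distances.
3. If there's no straight region, report divergence over a fixed interval instead of an exponent.

Slopes from different windows aren't directly comparable, so report each window, plus conventional 0 to 0.5 or 0 to 1 stride fits for comparison with published values.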